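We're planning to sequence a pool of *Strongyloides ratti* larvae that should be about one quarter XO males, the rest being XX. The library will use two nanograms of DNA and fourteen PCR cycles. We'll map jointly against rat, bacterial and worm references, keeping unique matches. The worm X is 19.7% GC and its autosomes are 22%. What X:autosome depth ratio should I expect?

Contaminating DNA is the familiar concern, but your joint mapping should keep it out of the counts. I'd think harder about the assumption that different sequences pass through a procedure equally well. When losses depend on the sequence itself, they recur in every run and never average away. Bacterial assemblies show the pattern by another route: transfer RNA genes in long repeats drop out, however many short reads you collect.

With even recovery, you would get 0.875. If amplification shortchanges the X, you'll get less and overestimate males.

That can happen in this species. XX larvae can give about 0.68, which is attributed, without proof, to the X's slightly lower GC content. Females alone would then look 64% male, and your pool would give roughly 0.60, suggesting 80%.

Treat that prediction as provisional, because the evidence across labs is mixed. Before interpreting the pool, run replicate libraries of infective larvae, all XX, at two nanograms and fourteen cycles, with the same polymerase, platform and filters. If their ratio is b, expect 0.875 × b, and convert your observed ratio, R, to a male fraction with 2(1 − R/b).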